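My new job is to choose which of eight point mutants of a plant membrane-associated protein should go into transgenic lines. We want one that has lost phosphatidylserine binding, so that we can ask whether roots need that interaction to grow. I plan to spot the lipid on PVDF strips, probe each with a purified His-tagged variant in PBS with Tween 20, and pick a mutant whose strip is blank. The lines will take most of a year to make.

A year of work will rest on a missing spot, so the assay must not lose spots by itself. The usual order, blocking first and adding protein for an hour afterwards, can leave real interactions faint, erratic or absent on hand-spotted PVDF. I could pick a mutant that still binds, see normal roots, and wrongly decide that binding does not matter.

One slightly longer step with blocker and protein together gives clearer, more repeatable spots, though the extra time may contribute. I will spot 1 µL of tenfold dilutions from 10 to 0.01 mg/mL and dry the strips for 45 minutes. Each will go directly into fresh 3% BSA in PBS with 0.1% Tween 20, already containing its variant at 2 µg/mL, for 1.5 hours of rocking at room temperature. Washes, antibodies and one unsaturated exposure will follow.

Wild type will run alongside, with a known binding pair, solvent, nonbinding lipids and an unrelated His-tagged protein. I will commit a mutant to plants only after it loses its spots in this format and liposome sedimentation confirms the defect.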